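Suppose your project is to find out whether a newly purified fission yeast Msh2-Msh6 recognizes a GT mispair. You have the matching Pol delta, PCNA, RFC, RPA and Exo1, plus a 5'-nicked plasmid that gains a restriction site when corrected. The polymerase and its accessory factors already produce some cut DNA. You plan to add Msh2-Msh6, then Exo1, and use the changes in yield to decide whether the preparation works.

Be ready for the yield to fall before it rises. In the budding yeast system, that initial product comes from Pol delta displacing the nicked strand, and you recognize it by one slow fragment carrying a flap. Msh2-Msh6 at about 1.3 moles per mole of PCNA trimer nearly erases it. Nuclease then restores product, with both fragments running normally.

You might read the fall as contamination, or as proof of mispair recognition. Neither follows. Suppression depends on interaction with PCNA, and a mutant that cannot bind mispairs still does it.

These ratios are not established for fission yeast or GT mispairs, so titrate Msh2-Msh6 from below to above your PCNA amount. If product drops, check that extra PCNA brings it back. Run the core alone, with Msh2-Msh6, with Exo1, and with both, scoring total and mature product separately. Judge Exo1 against the lane containing Msh2-Msh6 without nuclease, because subtracting the core could cancel real repair. Finally, answer your recognition question by comparing complete reactions containing wild type or a mispair-binding mutant.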